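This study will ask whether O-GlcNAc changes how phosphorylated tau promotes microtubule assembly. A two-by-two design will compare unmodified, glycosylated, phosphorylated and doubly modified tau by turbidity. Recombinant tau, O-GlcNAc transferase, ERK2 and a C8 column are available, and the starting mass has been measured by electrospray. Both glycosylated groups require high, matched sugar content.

Both glycosylated groups will come from one pool enriched before phosphorylation, because C8 gives no detectable sugar enrichment afterward. We will glycosylate tau, collect narrow fractions, and rank them by GlcNAc count, calculated as mass gain divided by 203 Da. Poor fractions will be desalted, glycosylated again and refractionated. Half of the combined enriched pool will then receive ERK2. Starting with the kinase would raise glycosylation only about 1.4-fold while forfeiting enrichment. Sugar barely alters ERK2's total phosphate incorporation, which we will verify by mass before comparing assembly curves.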